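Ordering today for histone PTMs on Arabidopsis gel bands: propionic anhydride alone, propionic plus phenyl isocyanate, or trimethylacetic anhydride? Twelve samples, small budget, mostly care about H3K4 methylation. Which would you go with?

I'd order propionic anhydride plus phenyl isocyanate. With propionylation alone, the short H3K4me2 and H3K4me3 peptides are so hydrophilic that they're easily lost during desalting and loading. Capping their N-termini with phenyl isocyanate greatly improves retention, and the smallest bottle of each will cover twelve samples many times over. The H3K4 peptide is the same in Arabidopsis and mammals, so established methods transfer.

Propionylate the destained gel pieces near pH 8, wash thoroughly and digest overnight with about 100 ng of trypsin per band. Extract with 50% then 100% acetonitrile, omitting formic acid, which impairs labeling. Dry the peptides, then resuspend in 10 µL of 100 mM TEAB. Check that the pH is 8 to 8.5, add 3 µL of fresh 5% (v/v) phenyl isocyanate in acetonitrile, and incubate for 90 minutes at 37 °C. Start at this strength because the 1% stock used for in-solution digests can leave gel-extracted peptides partly unlabeled. Acidify with TFA and dilute the acetonitrile to about 2% or less before C18 cleanup.

Add 1 M TEAB and anhydrous acetonitrile to the order if you lack them, since ammonium bicarbonate and Tris consume the isocyanate and moisture spoils the stock. Use both labeling reagents in a hood, particularly the isocyanate, which is toxic and a respiratory sensitizer.

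Propionic anhydride alone would do if you mainly wanted K9, K27 or K36. Trimethylacetic anhydride also improves retention and is good for separating positional acetyl isomers, but it takes more work to drive to completion, which is hard to justify for twelve samples.

Take one spare band through first and confirm that you see unmodified K4 and all three methyl states. Check labeling on abundant peptides by searching with the N-terminal cap (+119.0371 Da) as a variable modification. If K4me3 is weak, target all four K4 forms by PRM.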